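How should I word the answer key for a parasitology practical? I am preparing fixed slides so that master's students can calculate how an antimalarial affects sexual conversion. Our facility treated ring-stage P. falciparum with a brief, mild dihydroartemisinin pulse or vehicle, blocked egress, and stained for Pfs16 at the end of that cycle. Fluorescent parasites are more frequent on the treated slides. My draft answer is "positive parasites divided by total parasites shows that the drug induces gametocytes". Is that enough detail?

That key would give marks for a conclusion the slides cannot support. Following dihydroartemisinin treatment of rings, more cells may display Pfs16 in that cycle even though no extra gametocytes can later be found. A better answer is "Pfs16 positivity increased, and conversion needs confirmation by morphology or an independent reporter".

To let students settle it, ask the facility for a matched set from one experiment, at a dose most parasites survive. Alongside the antibody aliquots, both arms should be kept in N-acetylglucosamine after the day-0 washout, which prevents asexual multiplication. Request Giemsa smears on day 1 before schizonts burst, on day 4, and once more afterwards to catch delayed development.

Students obtain total parasitaemia from the first smear and gametocytaemia from the second, accepting only obvious shapes such as D-forms and elongated cells. They divide the second figure by the first and multiply by 100. Have them list gametocytaemia separately and compare the treatment effect with that on the antibody slides.

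Read the set yourself first. This discrepancy is thinly documented, its cause is unsettled, and your line may behave differently.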